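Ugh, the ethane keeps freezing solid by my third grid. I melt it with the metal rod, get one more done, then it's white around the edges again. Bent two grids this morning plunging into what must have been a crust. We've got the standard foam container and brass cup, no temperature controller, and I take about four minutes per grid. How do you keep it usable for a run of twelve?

Most likely the cup is staying too well coupled to the nitrogen. If you use a metal spider, take it off as soon as the first white rim forms, and keep nitrogen below the cup's lip so it can't splash in.

Even then, ethane freezes at about 90 K and nitrogen sits at 77 K, so some freezing is normal. Thaw just before loading each grid, using a dry, room-temperature rod or a little fresh ethane gas. Melt right to the bottom, leave a thin white rim, and check that the centre is clear before plunging. A slightly frozen edge means the temperature is right.

The lasting fix is a premix of roughly 37% ethane and 63% propane, which stays liquid at nitrogen temperature. Check your tweezer tips too, since that crust may have bent them.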